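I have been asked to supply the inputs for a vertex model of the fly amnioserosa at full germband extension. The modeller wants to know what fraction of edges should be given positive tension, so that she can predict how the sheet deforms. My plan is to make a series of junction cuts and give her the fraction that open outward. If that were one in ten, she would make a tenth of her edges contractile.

That fraction could build nuclear damage into her model. Amnioserosa junctions usually move toward a cut, and the occasional outward response goes with cutting the nucleus beneath. It is only an observed correlation, but such cuts cannot give me a clean junction reading.

I need nuclei labelled alongside junctions, since the laser can reach below my target. I'll take z-stacks before and after each cut and mark every nuclear hit. The number I send her will be outward responses among nucleus-sparing cuts divided by all nucleus-sparing cuts, with no edge assigned tension because of a hit.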